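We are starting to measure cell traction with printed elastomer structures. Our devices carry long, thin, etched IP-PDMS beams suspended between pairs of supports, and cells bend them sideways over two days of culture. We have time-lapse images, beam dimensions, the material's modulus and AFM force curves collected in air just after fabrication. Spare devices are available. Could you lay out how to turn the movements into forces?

Your force curves were collected in air, while your cells pull under liquid. Immersion alone can make such beams about six times less stiff, so those curves could overstate every force by that much. Expect little further change from warming or two days in medium.

The modulus offers no shortcut. Models without prestress, whether finite elements or k = 192EI/L³, can fall three to eight times below the wet stiffness. Tension from shrinkage may explain this, but that is untested. Calibrate wet, as follows.

1. Use beams printed near the substrate edge. Mount the substrate at 90° so the AFM pushes across the thin width, as the cells do.
2. Pick a calibrated tipless cantilever with stiffness k_c within threefold of the expected wet beam stiffness. One sixth of your dry value is a provisional guide, though that ratio comes from a single design and process.
3. In liquid, take slow force curves on rigid substrate and at midspan. Let S be the rigid slope divided by the beam slope. Calculate k = k_c/[(S − 1)cos²θ], where θ is the cantilever tilt.
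4. Repeat in warm medium across the two days. Push as far as the cells do, since forces beyond the calibrated range assume linearity. If the response bends, use the measured curve. Do not apply a large-deflection factor meant for untensioned beams, which exaggerates stiffening when tension dominates.
5. Read deflection δ from live images, because fixing and drying can distort beams. Use F = kδ at midspan, where a point load is a reasonable approximation. For attachments nearer a support, measure the higher stiffness there.
6. Keep events in which one cell loads the beam and the beam recoils after it leaves.

For neural cells, expect roughly 5 to 10 nN. Averages of several tens should send you back to the calibration.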